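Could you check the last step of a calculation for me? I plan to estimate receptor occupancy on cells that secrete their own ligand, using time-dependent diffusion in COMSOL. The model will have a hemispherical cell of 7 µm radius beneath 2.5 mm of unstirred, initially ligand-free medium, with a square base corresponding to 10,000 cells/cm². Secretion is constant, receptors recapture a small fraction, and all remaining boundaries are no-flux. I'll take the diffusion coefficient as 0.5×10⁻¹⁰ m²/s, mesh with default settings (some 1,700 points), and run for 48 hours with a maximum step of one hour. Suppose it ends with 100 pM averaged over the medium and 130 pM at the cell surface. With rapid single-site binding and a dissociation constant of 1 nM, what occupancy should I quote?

Receptors respond to the concentration at the cell surface, and with rapid binding their occupancy is C/(C + Kd). A coarse mesh could blur the steep gradient beside the cell, but that gradient contributes little here. The 100 pM average is set by mass balance. The secretion rate it implies gives roughly 24 pM more from the smooth vertical gradient, which is easily resolved, and only about 6 pM from the cell's immediate surroundings. Those add up to your 130 pM, and even a 50% error in the local part would shift occupancy by only about 0.3 percentage points.

Quote 130/(130 + 1,000), or about 11.5% occupancy at 48 hours.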